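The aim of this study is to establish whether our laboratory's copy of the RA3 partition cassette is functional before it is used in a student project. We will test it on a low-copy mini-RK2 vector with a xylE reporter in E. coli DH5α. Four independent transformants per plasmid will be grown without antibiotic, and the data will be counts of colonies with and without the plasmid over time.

Each colony reports whether one sampled cell still had the plasmid, which depends on the vector's replication as well as on partition. A working cassette can therefore produce poor counts. RA3 flanked by lac operators leaves about one cell in ten with plasmid after 20 generations, much like the empty vector, whereas about two in three keep it when the backbone also carries lacIq. The probable cause is silencing of vector genes by spreading ParB, which bound LacI would obstruct.

Our verdict will accordingly rest on a construct that carries lacIq. The complete cassette will sit between two symmetric lac operators, with lacIq, the origin, replication genes, marker and xylE outside them. The comparator will be the identical plasmid lacking the cassette. No medium will contain IPTG.

Because mini-RK2 can be nearly stable in DH5α, both plasmids will use a trimmed backbone that has a weakened trfA promoter together with RK2 korA and korB, but no incC.

Cultures will be grown with selection, washed, and taken through four successive 1:1,000 dilutions in antibiotic-free broth, regrowing fully each time. We will plate on nonselective agar before the first passage and after the second and fourth, corresponding to about 0, 20 and 40 generations. Plates will be sprayed with 10 mM catechol, and yellow colonies will be counted as carriers.

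For each culture and time, retention will equal yellow colonies divided by all colonies. The main comparison will be the difference in mean retention between the two plasmids at generation 20, with each transformant treated as one replicate. The starting sample will confirm equal carriage, and generation 40 will show whether the advantage lasts.

If the empty vector is not lost rapidly, we will correct the backbone and repeat. If both plasmids are lost equally fast, we will sequence the cassette, operators and lacIq and repair any fault. If the cassette plasmid is clearly better retained, we will release our copy for the project as functional.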